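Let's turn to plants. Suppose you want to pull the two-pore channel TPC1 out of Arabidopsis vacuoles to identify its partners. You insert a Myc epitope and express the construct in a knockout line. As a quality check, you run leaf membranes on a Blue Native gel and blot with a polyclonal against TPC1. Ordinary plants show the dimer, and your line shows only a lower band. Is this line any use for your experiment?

Those bands appear wherever antibodies find enough accessible epitopes. Your insertion might destroy some, and dimerization might bury others, so even a polyclonal can light up the monomer and leave a real dimer invisible. Before discarding the plants, make two native blots from one extract, and titrate the serum on one and anti-Myc on the other. A specific dimer band with either means that some assembles. Then patch-clamp vacuoles alongside wild-type and knockout controls, because anti-Myc can be blind too. Call assembly or stability impaired only when both probes show just smaller forms and the currents agree.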